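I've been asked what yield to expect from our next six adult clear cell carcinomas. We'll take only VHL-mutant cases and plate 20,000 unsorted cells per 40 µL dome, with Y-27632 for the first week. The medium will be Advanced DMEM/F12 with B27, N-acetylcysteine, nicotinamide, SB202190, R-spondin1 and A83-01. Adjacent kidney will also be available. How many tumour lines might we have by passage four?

Before guessing a number, I should ask whom this recipe feeds. It looks like one reasoned from genotype: leave out what the mutation ought to supply, and provide the rest. But a mutation doesn't establish what a cell can live without, and in a mixed population a wrong guess can handicap the very cells I want.

There's no EGF on the list, presumably because VHL loss induces the cells' own EGFR ligands. Nevertheless, nearly all such tumours need added EGF to form organoids. I can't explain that, and wouldn't have predicted it. Meanwhile, R-spondin1 and A83-01 are dispensable for the tumour and helpful to normal epithelium. So I expect few tumour lines, possibly none, and we might wrongly blame the tissue. Anything that does grow could be the occasional EGF-independent tumour, but could also be normal kidney.

I'll propose adding EGF at 50 ng/mL and removing R-spondin1 and A83-01 from day one. Then lines from more than half the cases would be a reasonable hope. Alongside, I'll withdraw each factor singly from rich medium, using both tumour and adjacent kidney, and look at two weeks for omissions that hurt only the normal cultures. Since the protection this gives in a mixture is unknown, I'll also follow 3p loss and the VHL mutant allele fraction through passage four.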